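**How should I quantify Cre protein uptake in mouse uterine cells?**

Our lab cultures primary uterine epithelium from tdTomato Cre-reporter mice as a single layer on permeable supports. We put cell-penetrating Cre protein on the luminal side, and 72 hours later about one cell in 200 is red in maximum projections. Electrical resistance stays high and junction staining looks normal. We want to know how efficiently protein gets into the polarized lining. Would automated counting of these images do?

**Accepted answer**

Projections discard height, which you need here. Primary preparations may carry unpolarized cells on top of a perfectly sealed lining. If these take up Cre readily, they could supply all your red cells. Restricting the count to the highest cells would enrich for them.

Acquire full-height confocal stacks at preset positions, with slices at most 1 µm apart and labels for DNA, ZO-1 and cell borders. Trace the lining blind to tdTomato. Then view each red cell from the side in both directions. Does it join the ZO-1 network with its nucleus level with its neighbors', or rest above that network with cells underneath? Keep those counts apart, plus a third for unclear cases. Divide red cells within the lining by all cells within it, aiming for about 100 such positives.

Don't write off the upper group immediately, because a cell that recombined in the lining stays red after extrusion. See whether untreated supports carry as many cells on top, look for red cells in luminal rinses, and image earlier days. Red appearing first within the lining and later above it suggests that your endpoint underestimates delivery.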